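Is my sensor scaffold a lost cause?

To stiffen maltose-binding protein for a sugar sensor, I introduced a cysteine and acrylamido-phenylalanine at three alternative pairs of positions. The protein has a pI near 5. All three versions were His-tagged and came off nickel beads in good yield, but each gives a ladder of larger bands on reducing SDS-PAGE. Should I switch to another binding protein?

Keep the scaffold for now. With that amino acid, the His tag and nickel route can produce ladders even from well-placed pairs. Put a stop codon before a C-terminal tag, or delete an N-terminal one from the gene, since proteolysis may come too late. Given your pI, try anion exchange around pH 7, discarding fractions with truncated chains. Hold the pool overnight near pH 8.5 so that remaining staples can close, and only then judge the positions. Support for this comes from myoglobin alone, so compare both preparations on one gel.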